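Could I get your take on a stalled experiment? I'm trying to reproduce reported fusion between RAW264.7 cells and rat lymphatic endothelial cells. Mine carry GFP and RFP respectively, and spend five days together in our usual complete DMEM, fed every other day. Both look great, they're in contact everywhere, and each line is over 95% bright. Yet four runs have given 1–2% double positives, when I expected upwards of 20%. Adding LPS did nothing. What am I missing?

My first suspect is the serum in your complete DMEM. These cells fuse very little when well fed, and withdrawing serum can bring double positives into the range you expected, possibly by mimicking tissue stress. RAW cells need no added LPS or IL-4 for this.

Seed 20,000 RAW and 50,000 endothelial cells per well of a 12-well plate in DMEM with 5% FBS. After overnight attachment, wash three times with calcium- and magnesium-free DPBS and switch to low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA. Keep them serum-free for five days, replacing part of the medium only if it acidifies, alongside a 10% FBS control. Read on days 2, 3 and 5, recording absolute counts and the green to red ratio too, since RAW cells can swamp hybrids. Starved endothelial cells can die and be engulfed, so check viability in starved monocultures and confirm that hybrids have both colors throughout and multiple intact nuclei.

Also check that you count the same way as the authors: doublets, engulfed material or a different denominator, such as red cells alone, can greatly raise the figure.

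Next, you could be losing large hybrids during harvest or gating. Image a well before lifting it, which is the quickest check of all. If many cells show both colors diffusely, use Accutase and widen your scatter gates. Include cells mixed only at harvest to establish your background.

If nothing moves the number, ask the authors for their cells and medium details, since RAW stocks vary considerably. If you simply need hybrids, sort the ones you have or use PEG.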